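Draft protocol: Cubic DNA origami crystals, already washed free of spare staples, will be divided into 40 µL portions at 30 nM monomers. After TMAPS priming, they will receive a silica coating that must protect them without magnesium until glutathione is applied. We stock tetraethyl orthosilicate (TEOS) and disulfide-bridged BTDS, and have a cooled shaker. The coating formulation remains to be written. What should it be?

Comments: Stray DNA might ordinarily seed unwanted silica, but the washing has dealt with that. The open step invites you to combine a fast structural precursor with a slow functional one and tune the outcome by ratio. Yet reactants sharing a surface needn't be incorporated in the proportions supplied. The nimbler one probably encloses the template before the other has properly started.

With your stocks, that would mean an uncleavable TEOS network, and crystals that pass the protection test but never open. This can happen even at five BTDS molecules per TEOS. The evidence is narrow and laboratories disagree, so verify the behaviour on your own lattice. I would write the step this way:

1. Shake each portion for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol.
2. Leave TEOS out. Add about 1.9 µL of undiluted BTDS, a large dose to offset slow deposition.
3. Warm stepwise to room temperature over about eight hours, then shake overnight.
4. Incubate samples for three hours with and without fresh 10 mM glutathione, and wash. Include any blend you still wish to consider.
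5. Transfer to magnesium-free Tris-acetate-EDTA for at least three hours, beside bare and TEOS-coated controls.
6. Check by electron microscopy that bare and reduced BTDS crystals disassemble while unreduced and TEOS-coated ones persist. If unreduced BTDS crystals fail, raise the dose and time until they hold.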